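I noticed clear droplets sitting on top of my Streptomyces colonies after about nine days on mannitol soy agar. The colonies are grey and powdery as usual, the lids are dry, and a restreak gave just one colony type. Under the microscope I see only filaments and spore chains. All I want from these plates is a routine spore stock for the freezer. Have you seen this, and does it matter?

Those droplets are normal, and you can go ahead with your spore stock. Many Streptomyces release exudate as they mature on mannitol soy agar, and it beads up because the aerial surface repels water. Dry lids argue against condensation, and your restreak and microscopy give no reason to suspect contamination.

Grey, powdery colonies at nine days are ready to harvest, droplets and all:

- Add 3 to 5 mL of sterile water per plate and gently rub the spores loose with a sterile cotton bud. If they refuse to wet, use 0.01 to 0.05% Tween 80.
- Vortex for about a minute to break up the chains, then filter through sterile nonabsorbent cotton wool in a syringe to remove mycelium and agar.
- Spin at about 2,000 to 3,000 × g for 10 minutes and pour off the liquid promptly, which also removes the exudate.
- Resuspend in about 1 mL of sterile 20% glycerol and freeze in small aliquots at −80 °C. A working tube will be fine at −20 °C.

After a day or two, streak from a thawed aliquot to confirm viability and purity. Keep one tube untouched as your master, and start future stocks from it, since repeated subculturing can cost Streptomyces their sporulation or antibiotic production.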